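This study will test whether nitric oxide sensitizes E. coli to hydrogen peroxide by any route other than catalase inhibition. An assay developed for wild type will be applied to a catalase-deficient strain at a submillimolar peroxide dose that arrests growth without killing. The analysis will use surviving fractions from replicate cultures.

We will test zero, usual and one-tenth donor doses, each with and without peroxide. With DEA NONOate, the dose better suited to wild type misses sensitization that a tenfold lower dose reveals in the mutant. Other donors need their own comparison.

Sensitization will mean combined survival below the product of the single-agent fractions by more than replicate scatter. Two negative doses will prompt more concentrations and sampling times, without proving catalase the sole target. We will retain the usual dose if it sensitizes, and work lower if only the reduced dose does.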